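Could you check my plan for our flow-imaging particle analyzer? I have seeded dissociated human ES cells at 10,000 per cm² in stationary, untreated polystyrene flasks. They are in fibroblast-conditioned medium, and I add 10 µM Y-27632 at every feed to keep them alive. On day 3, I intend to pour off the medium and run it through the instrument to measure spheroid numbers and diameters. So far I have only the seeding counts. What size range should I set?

Under these conditions, human ES cells mostly attach and grow separately, so the poured medium will miss most of them. Sustained ROCK inhibition loosens their myosin II-dependent junctions and, in conditioned medium, permits attachment to untreated plastic. In mTeSR they would fail to attach, while on Matrigel they would keep their colonies.

Inspect the flask floor on day 2, since few lines have been tested. If cells are attached, harvest with trypsin-EDTA and use single-cell settings. For embryoid bodies, restart with unconditioned medium, no inhibitor and about ten million cells per untreated 10 cm dish.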